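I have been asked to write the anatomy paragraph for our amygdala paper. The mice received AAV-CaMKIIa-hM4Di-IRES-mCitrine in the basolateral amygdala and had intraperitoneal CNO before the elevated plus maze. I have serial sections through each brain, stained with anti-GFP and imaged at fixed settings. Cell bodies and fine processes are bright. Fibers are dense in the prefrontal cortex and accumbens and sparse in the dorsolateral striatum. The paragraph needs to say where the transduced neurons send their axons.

Can I read these fibers as projections? That depends on which molecule the antibody found. When the fluorescent tag is fused to the receptor, staining shows where receptor accumulates. Axons carrying little of it can be missed, although systemic CNO can still reduce their output by acting at the cell body. In that case I would need a map from an unfused reporter.

Our construct has an IRES between the two coding regions, so mCitrine is translated as its own protein. It spreads through the cytoplasm regardless of where hM4Di is delivered, and it is what anti-GFP detects. These sections already provide the unfused map, and I can use them in the ordinary way.

I will check the extent of each injection, match the sections to the atlas and score fiber density by region. If the placements are good, I will write: "Transduced neurons projected densely to the prefrontal cortex and accumbens, with sparse mCitrine-positive fibers in the dorsolateral striatum." The paragraph needs no additional tracing cohort.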